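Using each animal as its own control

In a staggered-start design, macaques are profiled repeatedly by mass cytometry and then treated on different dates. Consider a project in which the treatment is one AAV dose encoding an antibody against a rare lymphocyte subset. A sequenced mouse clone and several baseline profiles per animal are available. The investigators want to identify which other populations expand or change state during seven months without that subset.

Data of this kind come from comparing each animal's later profiles with its own baseline, so everything begun at dosing contributes to the difference. An immunosuppressant given to protect the antibody would leave its own signature across the panel, and staggering the dates would not separate that signature from depletion.

Such protection may be unnecessary. The expectation of rapid rejection owes much to HIV antibodies, whose extensive somatic mutation correlates with anti-drug responses. A basic mouse-rhesus chimera can remain effective over this timescale unaided. Make it the first thing tested, ahead of framework grafting, which can reduce affinity.

Construction starts with unaltered mouse variable domains, taken from the most germline-like good binder if there is a choice. These are fused to rhesus constant regions, including half-life-extended IgG1-LS tagged at the heavy-chain C terminus. A CMV enhancer/chicken beta-actin promoter drives both chains, separated by furin-P2A and followed by three miR-142 target sites in the 3′ untranslated region. Each chain is tried in native and codon-optimized form, and the pair giving most antibody is checked for binding.

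Recipients must be AAV9-seronegative near their own start date, and all their target allotypes must bind. Give a lead group 3 × 10^12 genome copies/kg of AAV9, split among six intramuscular injections, with no immunosuppression.

Include a metal-labeled anti-tag reagent in the panel, because receptor masking can mimic cell loss in mass cytometry too. Inspect every lineage bearing the receptor, since direct killing could be mistaken for a downstream effect. Assay serum in parallel. A brief, low anti-drug response needs only observation, whereas a mounting one with disappearing antibody and repopulation warrants considering grafting or drugs.

This approach has had little testing, and its durability in uninfected animals is unconfirmed. Follow the lead group through the intended interval before dosing the others.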